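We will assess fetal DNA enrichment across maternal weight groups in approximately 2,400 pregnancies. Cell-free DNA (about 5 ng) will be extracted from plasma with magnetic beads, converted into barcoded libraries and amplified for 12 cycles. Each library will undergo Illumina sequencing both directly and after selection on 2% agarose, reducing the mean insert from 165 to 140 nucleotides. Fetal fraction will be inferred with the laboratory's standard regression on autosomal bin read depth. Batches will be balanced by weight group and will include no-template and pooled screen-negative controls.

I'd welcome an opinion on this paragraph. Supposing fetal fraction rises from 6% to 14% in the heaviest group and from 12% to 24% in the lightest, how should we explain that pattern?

Let's follow a placental fragment. It circulates at around 143 bases, among maternal fragments nearer 166, and heavier mothers dilute it with more of their own DNA. Through extraction, waiting, ligation and PCR, its insert length stays essentially fixed. On the gel it runs ahead, so it is preferentially collected and reaches the sequencer with its identity intact.

Could the regression merely imagine enrichment? Short maternal fragments also survive, shifting bin depths, so calibration may move. But that bias would have to explain an entire doubling, when the known length difference already predicts enrichment of about this size. We can check the exact values against chromosome Y in male pregnancies.

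Now let's convert to fetal-to-maternal odds. The heaviest group moves from 0.064 to 0.163, about 2.6-fold, and the lightest from 0.136 to 0.316, about 2.3-fold. Our fragment enjoys nearly the same advantage in both.

We should explain the pattern as real, broadly similar enrichment acting on different starting fractions. The heaviest group's larger fold gain (2.3 versus 2.0) is partly arithmetic, with perhaps a small contribution from removing more long maternal DNA. The paragraph is sound, and selection lifts the heaviest group substantially without abolishing the weight gap.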